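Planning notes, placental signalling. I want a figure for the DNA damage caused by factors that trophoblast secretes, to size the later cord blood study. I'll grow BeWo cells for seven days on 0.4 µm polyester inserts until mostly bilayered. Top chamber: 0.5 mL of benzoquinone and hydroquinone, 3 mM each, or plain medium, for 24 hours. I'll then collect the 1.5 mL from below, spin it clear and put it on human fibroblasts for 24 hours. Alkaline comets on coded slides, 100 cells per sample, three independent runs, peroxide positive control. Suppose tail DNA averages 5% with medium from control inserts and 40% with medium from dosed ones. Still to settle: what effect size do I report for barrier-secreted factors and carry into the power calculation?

The 0.4 µm membrane passes small molecules freely, so only living BeWo cells restrict movement between chambers, and these two compounds can cross cells anyway. Benzoquinone is typically cytotoxic at tens of micromolar. At 3 mM for 24 hours, it should destroy the bilayer. Equilibrating 0.5 mL into 2 mL total gives up to 0.75 mM of each compound below. Even if reactions with medium and cells consumed 90%, roughly 75 µM of each would remain, enough to damage fibroblasts directly. Spinning will not remove them.

I therefore have no effect size for secreted factors. The 35 percentage point difference most likely reflects chemical carryover and dying fibroblasts, and using it could badly underpower the cord blood study.

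I'll repeat with a dose range around 10 to 30 µM, checking viability, electrical resistance and tracer permeability after exposure. I'll also include dosed cell-free inserts, measure both compounds below, and expose fibroblasts to control conditioned medium spiked to those levels. Only damage beyond that control, from an intact barrier, should inform the power calculation.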